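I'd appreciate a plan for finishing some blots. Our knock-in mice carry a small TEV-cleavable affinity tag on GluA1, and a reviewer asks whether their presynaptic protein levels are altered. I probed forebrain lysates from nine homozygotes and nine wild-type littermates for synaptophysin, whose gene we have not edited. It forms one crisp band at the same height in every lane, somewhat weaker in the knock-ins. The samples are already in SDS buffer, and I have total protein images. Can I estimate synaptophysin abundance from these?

Yes, ordinary densitometry will answer this. Knock-in blots need extra care when the protein being measured is tagged in one group and untagged in the other. Even a small tag can then smear the band and mimic a significant loss, so you would run both genotypes with and without protease and take abundance from the cleaved lanes.

Your tag is on GluA1, however, and you are measuring synaptophysin. That protein is untagged in every mouse, so digestion would add nothing and your SDS samples are suitable.

1. Run a dilution series of pooled lysate to confirm that both synaptophysin and the total protein stain respond linearly around the amount you loaded. Repeat any blots that fall outside this range, because saturation hides differences.
2. Make sure each gel contains both genotypes. If you combine gels, scale them to a shared reference sample or account for gel in the analysis.
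3. Measure each band on an unsaturated image, using consistent boxes and local background subtraction, preferably without knowing the genotype.
4. Divide each value by the total protein signal in its lane. Avoid normalizing to another synaptic protein, which might change along with synaptophysin.
5. Average technical repeats so that each mouse contributes one value.
6. Calculate R = mean knock-in value / mean wild-type value. Obtain a 95% confidence interval across mice, for example by resampling animals within each genotype.

An interval wholly below one supports reduced synaptophysin abundance, and you can report it in those words. If the interval includes one, say that no clear difference was detected and give its limits so the reviewer can see how large a change remains plausible. Include the individual mouse values and a representative blot with its total protein image.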